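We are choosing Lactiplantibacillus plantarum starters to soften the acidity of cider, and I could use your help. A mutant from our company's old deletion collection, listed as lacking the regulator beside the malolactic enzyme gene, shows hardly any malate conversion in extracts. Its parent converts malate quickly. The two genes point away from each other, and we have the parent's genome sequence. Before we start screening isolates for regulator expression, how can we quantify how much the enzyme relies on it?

Mutants like yours are made by choosing two flanking stretches of homology and replacing all the DNA between them. The flanks reflect the annotation of the day, so a misplaced gene boundary can cost the neighboring gene its promoter or its opening codons. Your extract reports the effect of everything removed. A broken malolactic gene would look just like total reliance on the regulator, and could send you screening for the wrong trait.

First, retrieve the construction primers and use them to locate the homology arms in your parent sequence. If the records are lost, sequence both junctions.

Second, compare the missing interval with an up-to-date annotation of both strands, including promoters, ribosome binding sites and regulator binding sites. Hold off on screening until this is done. There is too little evidence on the frequency of overlaps to guess.

Third, if the malolactic gene or its control region is affected, relabel the strain as a combined disruption that cannot measure regulation, even with its marker excised.

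Fourth, replace any such strain with a deletion inside the regulator's coding sequence that preserves the intergenic DNA, and sequence the junctions. Where control boundaries are unclear, build one beginning right after the start codon and one beginning farther along. Similar activities support regulation, while different ones suggest a local effect or residual regulator function.

Fifth, measure malate conversion in the clean mutants, the parent and a malolactic enzyme knockout together. Include knockouts of co-regulated genes to assess their contributions, plus an unrelated knockout bearing the same marker.

Sixth, divide the activity lost in the clean regulator mutant by the activity lost in the enzyme knockout, each relative to the parent. This gives the dependent fraction if other malate-consuming enzymes contribute equally. Otherwise, measure the regulator mutant's own background with a double knockout.

Seventh, return only the regulator on a plasmid. Conversion should recover in a clean mutant, whereas a damaged enzyme gene will stay inactive.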